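Imaging platelets spread on glass is one way to assess their contractile machinery. However, mild inhibition of the motor protein myosin can halve their pulling force with hardly any change in shape, probably because building that shape requires little myosin activity. An undemanding test overlooks partial losses.

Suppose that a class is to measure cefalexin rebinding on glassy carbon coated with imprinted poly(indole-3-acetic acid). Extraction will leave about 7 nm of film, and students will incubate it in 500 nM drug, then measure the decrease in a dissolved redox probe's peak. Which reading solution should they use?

Here too, a partial loss must show through an indirect signal, which will hardly move if what remains can sustain it.

- Myosin activity corresponds to access to the electrode.
- Mild inhibition corresponds to rebinding.
- Normal shape corresponds to an easily reacting probe's undiminished current.

With such a probe, students would conclude that nothing had bound.

They need the more demanding test, a probe that the emptied film continues to obstruct. For this polymer that is known to be ferricyanide. Ferrocenedimethanol and hexaammineruthenium are well blocked only until extraction, and then miss rebinding. Use 10 mM ferricyanide in pH 7.4 phosphate. Check that the extracted peak, I₀, lies clearly below bare, incubate for 30 minutes without probe, rinse, and read I. Compare (I₀ − I)/I₀ between imprinted and non-imprinted films.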